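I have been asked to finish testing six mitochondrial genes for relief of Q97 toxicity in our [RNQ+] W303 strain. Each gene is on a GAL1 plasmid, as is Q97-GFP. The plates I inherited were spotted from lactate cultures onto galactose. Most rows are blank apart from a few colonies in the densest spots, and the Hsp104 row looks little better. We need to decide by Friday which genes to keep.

I can't reject anything while Hsp104 fails. Both proteins switch on together, and Q97 aggregates within hours, so a real suppressor may act too late. Those stray colonies could descend from cells that gradually lost their Rnq1 seeds. I'll count them, since a recurring excess over empty vector supports suppression.

The main fix is a night in galactose before spotting. I'll grow fresh, independent transformants from one stock in selective lactate at 30°C, move part into selective 2% galactose overnight, and leave the rest in lactate. Then I'll match densities and spot tenfold dilutions of both on selective galactose and glucose.

The evidence for this is limited, so I'll pilot the timing until Hsp104 grows evenly while empty vector stays inhibited. A gene stays if its preinduced spots are reproducibly uniform and outgrow the vector's. Unequal glucose spots are acceptable, because Q97 kills during preculture.

That night could also enrich escapers. I'll retransform each hit, check Q97 expression, and compare soluble with pelleted Rnq1.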